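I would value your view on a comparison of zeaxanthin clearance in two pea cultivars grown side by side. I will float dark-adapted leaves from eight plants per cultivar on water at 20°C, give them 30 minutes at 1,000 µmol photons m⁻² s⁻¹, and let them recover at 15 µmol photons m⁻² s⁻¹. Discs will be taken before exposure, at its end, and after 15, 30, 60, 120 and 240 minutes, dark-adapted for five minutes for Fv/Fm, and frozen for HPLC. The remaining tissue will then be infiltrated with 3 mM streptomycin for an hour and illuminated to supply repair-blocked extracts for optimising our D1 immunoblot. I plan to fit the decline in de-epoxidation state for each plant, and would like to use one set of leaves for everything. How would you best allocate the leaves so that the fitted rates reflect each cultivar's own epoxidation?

Your fitted rates depend on what happens to each disc before it is frozen, so the order of operations matters most. Streptomycin blocks chloroplast translation, and by preventing D1 repair it could change recovery and pigment turnover. But you apply it only after the 240-minute discs have been taken. It cannot affect pigments already in the freezer, so the immunoblot work gives you no reason to grow a second set.

The five minutes of darkness before freezing allow a little more epoxidation. Every disc gets the same delay, though, and for a roughly exponential decline that mainly changes the starting amplitude while leaving the rate constant nearly alone. Could fresh zeaxanthin formation disguise its removal? At 15 µmol photons m⁻² s⁻¹, the lumen should not stay acidic enough to sustain much de-epoxidase activity, so the decline should chiefly report epoxidation.

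The cultivars may reach different de-epoxidation states or suffer different amounts of photoinhibition. Your end-of-exposure sample lets you fit each plant from its own starting point, and Fv/Fm will show whether slower clearance accompanies greater damage. High light can itself slow the epoxidase, but that is part of each cultivar's response to this treatment, and splitting the leaves differently would not remove it.

Repeated punching wounds the tissue, and seven discs take up a fair amount of a pea leaflet. However, the leaves remain on water, the experiment lasts only a few hours, and both cultivars are handled alike. I would expect any resulting bias to be small. Using different plants for different times would cost you more, by adding variation between plants to every curve.

Use one set of leaves as you propose, with each plant supplying its whole time course from matched leaflets and the leftovers going into streptomycin afterwards. Fit one rate per plant and compare the eight rates from each cultivar. I am confident that this allocation is sound, although only the data will tell you whether the difference is large enough to resolve.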